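A hasty reader assumes that software set to erase a speaker's vowel variation delivers none to the headphones. About half can remain, probably through tracking and filtering errors. Speakers who keep correcting their vowels may then be wrongly judged not to rely on hearing.

Likewise, a plant hormone receptor redesigned for a synthetic chemical still answers weakly to high doses of the hormone, probably because its pocket keeps some affinity. In both cases, something nominally abolished has only been reduced.

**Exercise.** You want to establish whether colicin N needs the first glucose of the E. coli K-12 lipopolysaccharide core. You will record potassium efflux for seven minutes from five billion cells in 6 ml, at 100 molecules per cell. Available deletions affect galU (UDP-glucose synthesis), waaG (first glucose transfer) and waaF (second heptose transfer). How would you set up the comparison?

**Solution.** Deleting galU, like changing the software setting, does not guarantee absence. With about a million lipopolysaccharide molecules per cell, even 1% bearing glucose would outnumber the colicin a hundredfold. This probably explains why ΔgalU responds almost like wild type, making the glucose seem unnecessary.

Lowering the dose helps the redesigned receptor, but here the dose is already low, so change the strain. Test the glucose with ΔwaaG and use ΔwaaF as the safest negative control. Neither gives efflux under these conditions. Growth cannot guide this choice, since ΔgalU and ΔwaaG both look partly sensitive. Pilot each strain with 0.83 pmol of colicin, and accept a negative control only if it matches its untreated trace.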